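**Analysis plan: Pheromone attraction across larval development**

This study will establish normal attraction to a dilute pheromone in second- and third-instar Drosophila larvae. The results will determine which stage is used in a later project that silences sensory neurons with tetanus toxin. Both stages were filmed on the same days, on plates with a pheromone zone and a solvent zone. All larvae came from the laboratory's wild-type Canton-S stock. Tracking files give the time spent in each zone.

**Reference values.** The observed mean at each stage will be reported as normal attraction for this stock and dose. Such a mean could be an underestimate if it came from animals expressing inactive tetanus toxin, which can behave partway between non-expressing and silenced animals. Canton-S larvae carry no toxin transgene, so the existing recordings answer the question without an additional reference group.

**Calculation.** Preference will be scored as time in the pheromone zone minus time in the solvent zone, divided by total time. Larvae sharing a plate will be averaged, and each plate will count as one replicate. We will report each stage's mean with a 95% confidence interval. The difference between stages and its interval will come from a linear model that includes testing day as a block.

**Decision.** A stage will be considered attracted if its interval lies above zero. If both qualify, we will take the more strongly attracted stage forward, or the one that is easier to handle if the difference is unresolved. The later project will have its own concurrent controls.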